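Anyone dyeing virus-like particles might assume that contaminating vesicles, also wrapped in cell membrane, take only their proportional share. Yet the vesicles can collect nearly all the dye, so bulk fluorescence greatly exaggerates how well the particles are labeled.

In a gel binding assay, extra free DNA after adding a ligand is commonly scored as release from a protein. Some can instead be DNA spared from precipitation. Both readings award a composite signal to a single source.

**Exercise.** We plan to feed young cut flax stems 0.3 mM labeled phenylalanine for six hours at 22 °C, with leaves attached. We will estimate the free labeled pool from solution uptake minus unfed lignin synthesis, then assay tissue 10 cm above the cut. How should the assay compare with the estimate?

**Match the parts.**

| Total | Credited to | Also includes |
|---|---|---|
| Bound dye | Particles | Dye on vesicles |
| Freed DNA | Release | DNA kept soluble |
| Unaccounted label | Free phenylalanine | Extra products, label in leaves |

**Predict.** The assay should fall below the estimate, and the gap could be mistaken for poor recovery. The cases share only their accounting, so they cannot tell us its size.

**Apply.** In Arabidopsis, such estimates can be a hundredfold high. Endogenous pools are constant along the stem, but free label drops 20–30-fold beyond the basal 2 cm. The likely sink is the lignifying base, whose consumption appears to rise with feeding. Suspect this in flax, and test it by measuring labeled and unlabeled phenylalanine in rinsed, consecutive 2 cm segments. Provisionally center upper-stem standards at one-twentieth of the basal labeled concentration, then adjust them to the flax extracts.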